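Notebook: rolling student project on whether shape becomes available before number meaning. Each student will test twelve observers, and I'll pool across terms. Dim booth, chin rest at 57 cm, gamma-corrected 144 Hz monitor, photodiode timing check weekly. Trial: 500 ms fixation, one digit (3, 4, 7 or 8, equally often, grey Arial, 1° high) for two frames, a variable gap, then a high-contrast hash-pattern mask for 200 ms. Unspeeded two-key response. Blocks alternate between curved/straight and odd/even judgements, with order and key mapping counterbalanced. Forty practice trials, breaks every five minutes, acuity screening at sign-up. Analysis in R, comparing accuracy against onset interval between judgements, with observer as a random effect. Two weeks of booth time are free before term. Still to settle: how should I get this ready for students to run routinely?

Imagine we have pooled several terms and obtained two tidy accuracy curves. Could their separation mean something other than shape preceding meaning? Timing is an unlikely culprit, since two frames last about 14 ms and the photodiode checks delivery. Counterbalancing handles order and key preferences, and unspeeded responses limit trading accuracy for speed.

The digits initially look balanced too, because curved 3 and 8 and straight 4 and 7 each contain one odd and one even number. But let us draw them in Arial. Are they equally easy to see under a hash? Its straight strokes may swallow 4 and 7 while leaving 3 and 8 detectable. Observers could then learn to press "straight" whenever they see only the mask, and usually be right. The same blank impression is useless for parity, since the hidden pair contains one odd and one even digit.

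If we changed nothing, we could see shape accuracy rise at shorter intervals, with the curves meeting once everything is visible. That could repeat every term, with perfect timing checks, and we would announce that shape precedes meaning when we had measured informed guessing.

Before term, I would therefore measure present/absent detection for each digit in about five observers. We should make half the trials blank and use five intervals from chance to ceiling, with around 40 trials per digit at each. We then adjust each digit's contrast and retest until d′ is similar at the middle intervals. Students use those settings for both judgements and keep a detection block, so that any returning imbalance is visible.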